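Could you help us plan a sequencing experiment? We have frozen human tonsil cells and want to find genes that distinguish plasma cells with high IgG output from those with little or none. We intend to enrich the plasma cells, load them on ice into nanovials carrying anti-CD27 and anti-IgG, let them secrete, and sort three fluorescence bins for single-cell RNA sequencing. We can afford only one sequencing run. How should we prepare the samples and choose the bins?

Your gene list depends on each nanovial reporting its own cell's output. Cold loading alone does not ensure that. IgG escaping from the concentrated cells binds other nanovials irreversibly, moving silent cells into your secreting bins and diluting the expression differences. The most useful change is to add soluble anti-IgG to the cells beforehand.

1. After thawing and enrichment, use a density gradient to discard dead cells and debris. Wash and cool the survivors.
2. For every 250,000 cells in 50 µL, add 5 µL containing 1.4 µg of anti-IgG, for a final concentration near 25 µg/mL. Buy it unconjugated so that streptavidin cannot hold it.
3. Transfer this directly onto concentrated nanovials, at 1.4 per cell, and mix throughout the pellet on ice for 30 seconds.
4. Add 1 mL of chilled, biotin-free medium, then let the tube stand on ice for 60 minutes.
5. Pour over a 20 µm strainer and give two cold 1 mL rinses. This clears loose cells and the blocker, which would otherwise suppress true signal on warming.
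6. Recover the nanovials from the inverted strainer with 2 mL into a tube precoated with buffer. Centrifuge at 4 °C and 300 × g for five minutes.
7. Allow just 30 minutes of secretion in warm medium without blocker, at 37 °C and 10 rpm. Going longer risks saturation, which would blend your upper two bins.
8. Return to ice and stain for captured IgG, viability, and surface IgM and IgA.

Set the lowest boundary at the 90th percentile of IgG signal on IgM and IgA cells, accepting that 10% of negatives exceed it. Split the events above it into moderate and high bins. Compare genes among cells with IgG transcripts, so that isotype does not drive the answer.

The benefit in thawed cells is not well established, so rehearse by cytometry before paying for sequencing. Relative to an unblocked tube, internal negatives and empty nanovials should move toward cell-free nanovials, with the bright population retained.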